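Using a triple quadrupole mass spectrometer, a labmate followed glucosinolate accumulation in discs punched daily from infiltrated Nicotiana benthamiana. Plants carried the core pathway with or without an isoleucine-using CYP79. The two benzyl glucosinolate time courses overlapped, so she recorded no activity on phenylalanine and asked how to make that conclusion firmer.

Most people would add replicates and subtract the control curve day by day. Neither settles this, because an active CYP79 can eliminate host background, leaving an overlapping curve that is entirely its own product. She should plot the unsubtracted curve beside the no-CYP79 curve and one for CYP79D2, which uses valine and isoleucine, at matched strain doses. The evidence for this effect is slim, but a lowered CYP79D2 curve would demonstrate it in her plants. For now, phenylalanine use is undecided, and any profile holds only for the pathway she supplied.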